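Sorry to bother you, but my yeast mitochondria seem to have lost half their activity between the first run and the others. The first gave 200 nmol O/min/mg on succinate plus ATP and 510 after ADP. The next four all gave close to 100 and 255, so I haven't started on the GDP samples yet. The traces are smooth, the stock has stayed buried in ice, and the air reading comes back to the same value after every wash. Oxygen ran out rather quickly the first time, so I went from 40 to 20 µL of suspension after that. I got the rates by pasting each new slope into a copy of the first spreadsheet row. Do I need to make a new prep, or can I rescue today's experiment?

Your prep looks fine, and the missing half is almost certainly in the spreadsheet. You halved the suspension from 40 to 20 µL, but the copied row will still be dividing by the protein in 40 µL. Correcting that turns 100 and 255 into 200 and 510, matching your first run. The ADP stimulation, which doesn't depend on the protein figure, is 2.55-fold throughout, so the coupling has held up too.

To confirm, look at the volume or protein cell in a copied row, and check the formula in case the number was typed directly into it. The raw slopes for the later runs should be about half those of the first. Once you have corrected those four rows, you can keep all five runs. Give suspension volume its own column and calculate the protein from that and the stock concentration, so that any future change carries through.

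Go ahead with the GDP samples now. A fresh prep's first GDP response can be much larger than later ones, so record an untreated GDP run separately and compare samples once two consecutive GDP controls agree. Stay with 20 µL, since it leaves you more oxygen to work with, and gently mix the stock before each sample. Finish with one more ADP control to show that the activity lasted through the session.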